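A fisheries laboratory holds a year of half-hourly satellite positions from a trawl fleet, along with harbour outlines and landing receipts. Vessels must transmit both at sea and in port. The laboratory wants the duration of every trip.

**Why not cut tracks at harbour outlines?**
Units fall silent despite the rules. Roughly one trip in eight can lack an in-port start or end, so trips get merged or mistimed. Flagging gaps repairs nothing.

**How do you find unrecorded calls?**
Calculate spare time = gap − (distances to port before and after, summed)/transit speed. Split when a vessel vanishes inbound and reappears outbound with time to stop. Tune thresholds per port and corroborate with receipts.

**When does each trip end or begin?**
Add travel time to the last inbound fix, and subtract it from the first outbound fix.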